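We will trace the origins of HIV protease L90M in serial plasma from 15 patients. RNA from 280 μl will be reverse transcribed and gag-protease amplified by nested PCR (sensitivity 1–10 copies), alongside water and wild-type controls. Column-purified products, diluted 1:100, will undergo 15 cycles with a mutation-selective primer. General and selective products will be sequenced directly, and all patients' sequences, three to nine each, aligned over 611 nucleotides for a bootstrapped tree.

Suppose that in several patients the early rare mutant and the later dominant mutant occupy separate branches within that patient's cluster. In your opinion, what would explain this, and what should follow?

Let's start with contamination, since nested PCR can detect a single stray molecule. Different patients' viruses typically differ by several percent here, roughly 20–40 of our 611 positions, against perhaps 3–12 within a patient. A swap or carry-over from someone else would put the sequence in the wrong cluster. Ours stay within their own, so with clean controls that explanation fails.

Next we count templates. At 10,000 copies per mL, 280 µl holds 2,800 genomes. A 1% mutant contributes 28, of which perhaps 3–10 become amplifiable cDNA. We could therefore miss a second early lineage, but the one we sequence is still real, provided the wild-type control shows selectivity. Polymerase errors might add a base or two, too few to explain a well-supported split of many substitutions.

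Now we compare mutation supply. A particular transversion arising roughly once per million replications, among ten to a hundred million new cell infections daily, appears tens of times a day in poorly controlled infection. Repeated origins are entirely reasonable.

The likeliest explanation is that L90M arose on more than one background within these patients, and the early minority lineage was overtaken by another, perhaps with better accompanying mutations under the prevailing drugs. We should rebuild the tree without resistance codons, check bootstrap support and compare linked mutations with treatment history. Single-genome sequencing would then test whether the eventual winner was already present, or acquired L90M by recombination.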